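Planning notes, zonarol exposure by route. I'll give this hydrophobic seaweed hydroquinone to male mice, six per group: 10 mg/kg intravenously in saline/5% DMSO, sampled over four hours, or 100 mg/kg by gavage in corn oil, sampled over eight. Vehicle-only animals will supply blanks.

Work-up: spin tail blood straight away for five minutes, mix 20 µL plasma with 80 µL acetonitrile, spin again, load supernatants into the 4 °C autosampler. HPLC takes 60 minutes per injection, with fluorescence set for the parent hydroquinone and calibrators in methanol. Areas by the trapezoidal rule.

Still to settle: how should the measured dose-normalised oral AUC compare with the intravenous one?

My first thought is that a hydroquinone can oxidise to a quinone that this detector would miss. Prompt spinning and precipitation leave little time for that in plasma. The queue is longer: at roughly six time points per mouse, I have 72 injections, or three days. Still, the extracts are cold, largely deproteinised and 80% acetonitrile, which should slow oxidation. Equal fractional losses cancel between routes, and making a true ratio of, say, 0.3 look like unity would require intravenous samples to lose 70% relative to oral ones. That seems unlikely, though I'd interleave the routes and reinject an early extract to measure any drift.

I also wonder whether the intravenous dose will dissolve, at roughly 1–2 mg/mL in 5% DMSO. Material left behind would inflate the ratio, but reversing the comparison would probably mean losing most of the dose, which should show as precipitate.

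Corn oil could prolong absorption beyond eight hours, trimming the oral area. That would reinforce the expected difference, and I'd recognise it from high final concentrations.

I expect the dose-normalised oral AUC to be clearly below the intravenous one, because poor aqueous solubility and first-pass conjugation limit how much parent reaches the circulation. I'll divide the oral AUC by ten times the intravenous AUC and report that as apparent bioavailability over the sampled windows.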